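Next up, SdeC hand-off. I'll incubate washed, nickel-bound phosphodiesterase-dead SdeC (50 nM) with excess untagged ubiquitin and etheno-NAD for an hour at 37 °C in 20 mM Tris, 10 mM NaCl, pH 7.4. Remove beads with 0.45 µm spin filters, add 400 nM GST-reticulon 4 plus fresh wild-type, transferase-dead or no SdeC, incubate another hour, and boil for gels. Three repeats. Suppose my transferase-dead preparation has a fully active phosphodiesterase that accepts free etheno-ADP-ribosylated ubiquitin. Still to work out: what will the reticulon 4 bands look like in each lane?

I'll follow the ubiquitin first. Phosphodiesterase-dead SdeC still has its transferase, so it should put etheno-ADP-ribose on Arg42 of ubiquitin and release the product. A hand-off like this relies on the intermediate being soluble and stable without its enzyme. This one is a small, folded protein with a modification that should comfortably survive an hour at pH 7.4.

Could I lose it during bead removal? Untagged ubiquitin has little affinity for nickel resin and passes easily through 0.45 µm pores. Low salt might encourage some adsorption, but with ubiquitin in excess, losses would have to be severe to leave too little for 400 nM reticulon 4. That seems unlikely with an ordinary low-binding filter. The second enzyme and reticulon 4 are added fresh, so neither suffers from the preincubation.

I also wonder about carry-over. Any SdeC that leaches off the beads lacks phosphodiesterase activity, so it cannot ligate ubiquitin by itself. Leftover ubiquitin and etheno-NAD will pass through, allowing wild type to make more intermediate, but the transferase-dead enzyme must use what the first enzyme made. Its phosphodiesterase will hydrolyse some of that to phosphoribosyl-ubiquitin, which may limit yield without preventing transfer.

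I therefore expect the wild-type lane to show less unmodified GST-reticulon 4 and a ladder above it in steps of roughly 8 to 9 kDa, perhaps extending into a smear. The transferase-dead lane should show the same kind of ladder, comparable or somewhat weaker. With no added SdeC, I expect only the unshifted band. The phosphoribosyl-serine linkage should survive ordinary boiling in sample buffer. I would detect the bands by protein stain or an anti-GST or anti-reticulon blot, because ligation releases etheno-AMP and the products will not carry the etheno label.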